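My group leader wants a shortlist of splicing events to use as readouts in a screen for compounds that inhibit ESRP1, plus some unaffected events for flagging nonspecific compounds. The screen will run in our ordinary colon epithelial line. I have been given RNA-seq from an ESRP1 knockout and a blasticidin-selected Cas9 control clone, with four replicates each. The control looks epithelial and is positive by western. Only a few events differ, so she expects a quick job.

Both lists depend on what ESRP1 does in the parental line, and my data describe a selected clone. Such a clone can look healthy and give a band while expressing much less protein. Writing f(x) for splicing at level x, I have f(control) − f(0), but I need f(parental) − f(0). At a tenth of normal expression, I would see a tenth of a linear response and perhaps nothing of a threshold response. A real target could land on my unaffected list, and we would reject good inhibitors for changing it. Four replicates of the same clone cannot expose this.

1. Before ranking anything, I will grow the parent, several control clones and the knockout together. I will quantify ESRP1 on one membrane against twofold dilutions of parental lysate, with a loading marker. Everything else rests on this measurement.
2. I will collect splicing data from the parent and from controls that approach its level. If our original clone is low, its hits may mark very sensitive events, but its nulls exclude nothing.
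3. I will use spliced/(spliced + unspliced) for introns and inclusion fractions for exons, since junction counts alone rise and fall with expression.
4. I will confirm several established targets by RT-PCR, such as FGFR2, CD44 and ENAH. One response cannot vouch for every unchanged event.
5. I will re-express ESRP1 in the knockout at graded doses reaching the parental amount. If the parent differs from both clones, this helps separate dosage from other clonal changes. Acute knockdown in the parent will address adaptation.
6. I will list an event as unaffected only if it holds steady against a control with parental expression and after knockdown.

I do not yet know that our clone is low. The evidence for such drops is narrow, their cause is unknown, and compensation by ESRP2 could also explain the short list. For now, I will tell her that events unchanged between these clones may still be regulated at normal ESRP1 levels.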